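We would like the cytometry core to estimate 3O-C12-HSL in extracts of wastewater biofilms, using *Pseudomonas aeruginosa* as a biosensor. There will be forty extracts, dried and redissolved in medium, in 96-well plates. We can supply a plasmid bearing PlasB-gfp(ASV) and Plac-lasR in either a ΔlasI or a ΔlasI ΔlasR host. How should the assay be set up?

You will be reading darkness as absence, using a sensor assembled from parts of different origins. Any part that works poorly in the chosen host can then make a positive sample look empty.

The lac-driven cassette can deliver no detectable LasR activity in *P. aeruginosa*, probably from weak expression, so the double mutant could return forty false negatives. Results elsewhere are mixed, so we should check yours.

Please send both strains for a six-hour comparison with solvent and 1 µM signal. We'll use ΔlasI, with its chromosomal lasR, unless the plasmid demonstrably complements the deletion.

Send them uninduced, because GFP(ASV) can persist here with a half-life of around six hours. We'll follow weak and strong standards at least that long before fixing a reading time.

We also can't borrow a calibration or assume that 1 µM saturates. We'll run log-spaced standards from 1 nM to at least 10 µM, confirm the plateau, add standards around the midpoint, and dilute your extracts into that region.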